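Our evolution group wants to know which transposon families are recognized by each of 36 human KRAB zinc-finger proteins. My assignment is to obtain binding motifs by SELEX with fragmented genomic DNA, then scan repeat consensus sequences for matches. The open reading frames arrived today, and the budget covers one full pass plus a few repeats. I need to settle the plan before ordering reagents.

The customary move would be to transfect HEK293 cells and use whichever lysates look good on a western, but a correct band says little about whether a zinc-finger array will select DNA. Only around a sixth of such proteins are likely to give motifs from lysate, which would leave most of my transposon map empty. Bacterial translation tends to do worse still.

I will spend the first pass on wheat germ extract, where a little over half is a reasonable hope. That means SP6 constructs with N-terminal eGFP, coupled transcription-translation at 5 µL per selection per cycle, capture on anti-GFP beads and binding with added zinc. The big proteins get array-only constructs too.

Fluorescence will tell me only whether expression failed. A protein enters the repeat scan once its motif has enriched and held up in another assay or a replicate. Lysate gets the leftover budget, for failures and proteins that may need mammalian partners. Nobody knows why wheat germ helps, and the size of the gain is uncertain, so I will include known binders.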